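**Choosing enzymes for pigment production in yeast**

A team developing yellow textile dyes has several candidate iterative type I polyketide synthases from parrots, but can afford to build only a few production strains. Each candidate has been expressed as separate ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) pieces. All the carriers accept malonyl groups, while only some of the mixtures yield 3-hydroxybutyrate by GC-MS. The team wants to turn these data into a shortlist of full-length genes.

The shortlist depends on whether the blanks reflect inactive enzymes. In yeast, each ACP will be tethered to its synthase. In the screen it was detached, and a detached carrier can accept substrate while failing entirely with its own active KS. Discarding the negatives could therefore remove good genes.

Rescreen with *E. coli* holo-ACP beside each native carrier, and include it from the start for future candidates. This free-standing type II protein can reveal activity that altered boundaries, temperatures and incubation times do not. Evidence for the rescue is qualitative and confined to one bird synthase, so each candidate needs its own comparison.

Begin by confirming phosphopantetheinylation by mass spectrometry and matching holo concentrations. Verify KS priming and carrier loading, using a control without AT to recognize self-malonylation. Where needed, prepare acetylated and malonylated carriers from apo-ACP with Sfp and the appropriate acyl-CoA.

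Each 50 µL reaction contains 100 µM carrier, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. The buffer is 50 mM phosphate, pH 7.5, with 10% glycerol and 1 mM DTT. Allow three hours at room temperature, followed by 20 minutes at 65 °C in 0.35 M KOH. The samples are then acidified, extracted with ethyl acetate, dried, silylated and compared with a 3-hydroxybutyrate standard by GC-MS. Require suppression by cerulenin and by KS omission, and use a KS cysteine-to-alanine mutant to exclude host activity.

Retain candidates that work with either carrier. Mark those that work with neither as unresolved, and check their KRs against both acetoacetyl-ACPs. Because the KS fragment may itself be inadequate, consider a tethered ACP construct and test the intact enzyme before rejection.

Do not rank the survivors by peak height. A single condensation establishes neither native speed nor pigment identity, and both must be measured with the complete synthase.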